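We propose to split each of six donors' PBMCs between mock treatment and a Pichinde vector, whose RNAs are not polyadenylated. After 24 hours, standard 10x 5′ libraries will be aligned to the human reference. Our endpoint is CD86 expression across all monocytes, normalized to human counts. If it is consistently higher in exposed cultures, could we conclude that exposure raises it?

Donor variation is the obvious objection, but each donor supplies a matched control.

What caught my eye was an RNA that is presumed absent from the data because it lacks the feature used for capture. Capture can be broader than its design, and unsought reads then go uncounted. Oligo-dT does pick up Pichinde RNA, in about a third of monocytes after a day at a multiplicity of one, so a human-only reference would discard information on which cells contain it.

That loss matters only if the question divides cells by vector content. Yours groups them by treatment and uses human counts throughout, so labeling the positive cells could not change it. Keep the planned alignment, compare the paired samples, and conclude that exposure raises average monocyte CD86 expression.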